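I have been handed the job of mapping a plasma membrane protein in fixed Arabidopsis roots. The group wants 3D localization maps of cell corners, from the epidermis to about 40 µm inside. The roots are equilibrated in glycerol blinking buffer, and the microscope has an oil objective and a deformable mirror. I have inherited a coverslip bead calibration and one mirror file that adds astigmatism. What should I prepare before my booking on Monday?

I doubt one file will cover that range. Glycerol only nearly matches oil, so higher-order spherical aberration will remain after correction and make deep spots too round. Inner cells would look squashed, and recalibrating a flatter curve would not restore precision. I need astigmatism that rises with depth.

I'll simulate spots at each depth d using W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], with sample index ns, oil index ni and normalized pupil radius ρ, keeping NAρ under ns. I must refocus and remove only what our mirror corrects. Then I'll sweep the astigmatism, run our fitter and keep whichever amplitude reproduces the beads' width difference against z.

On Monday I'll measure depth, pre-correct spherical aberration, optimize on blinks and add that amplitude. I'll merge overlapping planes after correcting drift and focal shift.

I don't know how well a single index describes roots with cell walls. Before any long run, I'll check that elongation flips across focus and that z follows stage steps scaled for focal shift.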